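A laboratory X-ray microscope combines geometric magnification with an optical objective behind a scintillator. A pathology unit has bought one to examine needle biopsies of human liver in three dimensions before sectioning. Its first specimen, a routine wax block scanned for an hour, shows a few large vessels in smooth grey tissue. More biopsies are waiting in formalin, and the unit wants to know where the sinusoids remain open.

A report of collapsed sinusoids would mistake weak contrast for anatomy. Protein is only about 0.45 g/cm³ denser than wax, and a stronger objective cannot enlarge that difference.

Unstained paraffin can nevertheless yield cellular detail, so give it a proper pilot. Punch a narrow core, scan for many hours, correct drift and apply phase retrieval. The last two steps can improve contrast-to-noise severalfold or more. Laboratories get mixed results, particularly with liver, so check the slices against stained sections of that core.

If sinusoids stay hidden, surround the protein with air, which roughly triples the density step. Acidify fixed, unstained tissue with acetic acid, wash in phosphate-buffered saline and then ultrapure water, dehydrate in ethanol, snap-freeze and lyophilise. Scan it dry in a closed holder. Rehydration and paraffin embedding then permit H&E and immunostaining.

Architecture largely survives, but a biopsy may shrink to about 30% of its volume, or two-thirds of its length. Evidence for this route is limited, so measure each piece and check every antibody against conventionally processed neighbouring tissue.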